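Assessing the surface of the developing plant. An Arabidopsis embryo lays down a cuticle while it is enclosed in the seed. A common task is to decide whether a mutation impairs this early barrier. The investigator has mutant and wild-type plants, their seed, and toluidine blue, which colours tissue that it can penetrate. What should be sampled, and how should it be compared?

Sample the embryo itself, once it is fully expanded and before it matures. Etiolated seedlings are more convenient, but they can mislead: in at least one cutin-biosynthesis mutant they take up excess dye even though the embryos stain approximately like wild type.

Staging is essential. Although electron microscopy shows a continuous cuticle from heart stage, wild-type dye uptake does not fall noticeably until mid torpedo, and it goes on falling thereafter. Tag flowers at anthesis, and harvest when wild-type embryos are full-sized and exclude dye.

Dissect the mutant, wild type and a leaky reference such as ale1-4 together, retaining intact embryos of matching stage. Immerse them in baskets for one minute in 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20, and wash five times in plenty of tap water. Once both controls perform correctly, score about 30 per line.

Leakage in both embryos and seedlings justifies using seedlings routinely. If seedlings alone leak, expose fresh embryos for longer beside wild type, since a brief dip could miss a mild defect. Should they still look alike, leave the embryonic cuticle's normality open and report a leak detectable only later.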